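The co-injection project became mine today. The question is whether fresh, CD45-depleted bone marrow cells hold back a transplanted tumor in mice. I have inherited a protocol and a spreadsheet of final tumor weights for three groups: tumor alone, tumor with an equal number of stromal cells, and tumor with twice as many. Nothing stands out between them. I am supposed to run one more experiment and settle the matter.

What catches my eye is that no treated mouse received fewer stromal cells than tumor cells. With fresh marrow stroma, a tenth as many can suppress growth clearly, even when matching the tumor number barely helps and doubling it does nothing. The spreadsheet may simply cover the wrong range, and going higher would leave that gap open.

My experiment will therefore go down. I will fix the tumor dose at 10⁶ cells and make 10⁵ stromal cells versus none my main test. I will retain the two old ratios for comparison, consider adding 0.03, and give another group 10⁵ CD45-positive cells as a control for specificity. I need about a dozen mice per group and weights at around two weeks. Further purification can wait, because I want dose to be the only change.

I should not assume this will work. Reports from different labs conflict, and our tumor needs its own titration. A positive result will require an independent repeat, and a negative one will apply only to the doses I tried.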